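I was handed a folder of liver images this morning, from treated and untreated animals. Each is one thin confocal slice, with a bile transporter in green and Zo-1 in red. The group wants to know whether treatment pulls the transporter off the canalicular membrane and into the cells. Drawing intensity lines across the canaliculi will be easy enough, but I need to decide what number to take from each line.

I need a place where membrane is reliably in focus. The center could be microvilli or empty lumen, which may be why ratios using it separate groups poorly. I'll skip it and pick lines with two resolved, equally bright Zo-1 peaks. Adding both sides, I'll divide the green signal in 0.5 µm windows on those peaks by the sum of the next 0.5 µm outward and a deeper 1 µm cytoplasmic window. Retrieval should lower this ratio. I'll confirm that on a positive control, then compare groups using one value per animal.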